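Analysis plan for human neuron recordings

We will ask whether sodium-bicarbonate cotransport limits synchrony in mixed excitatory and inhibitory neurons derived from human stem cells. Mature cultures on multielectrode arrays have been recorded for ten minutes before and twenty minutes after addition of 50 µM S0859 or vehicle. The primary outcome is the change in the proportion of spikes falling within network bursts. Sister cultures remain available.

The vehicle comparison cannot identify the mechanism, because S0859 can rapidly eliminate GABA-A responses while leaving glutamatergic excitation working. That evidence is thin, so we will check sister cultures. We will record whole-cell isoguvacine responses at several voltages, with tetrodotoxin, defined chloride and strongly buffered pH, and fit I = g(V − E_GABA). Block, calculated as 1 − g_drug/g_baseline, will be compared with vehicle rundown and matched with gabazine on the arrays. We will attribute synchrony changes to cotransport only if knockdown reproduces them while preserving g. Otherwise, we will report the mechanism as unresolved.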